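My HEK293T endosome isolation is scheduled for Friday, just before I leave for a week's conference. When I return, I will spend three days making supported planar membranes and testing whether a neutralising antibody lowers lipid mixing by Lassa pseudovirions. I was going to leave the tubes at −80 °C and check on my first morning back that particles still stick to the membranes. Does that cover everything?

Leave them at 4 °C, marked "do not freeze". After a stay at −80 °C, endosomes yield misshapen membranes where particles stick perfectly well but never go on to fuse. Your morning check would reassure you, and the preparation would already be wasted. Your dates fit inside the two weeks that refrigerated stock allows, though you should budget for about a quarter less fusion. When you get back, look for smooth membranes and real lipid mixing without antibody, then run that control alongside the antibody on each of the three days.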